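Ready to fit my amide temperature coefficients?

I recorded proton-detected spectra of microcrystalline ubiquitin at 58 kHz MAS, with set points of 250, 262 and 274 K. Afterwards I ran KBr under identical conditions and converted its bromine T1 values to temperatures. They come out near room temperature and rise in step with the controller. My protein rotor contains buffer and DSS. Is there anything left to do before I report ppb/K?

Yes, verify the span. T1 can follow the controller yet overstate the real change by half, because the sample's offset needn't stay constant. It can also sit about 10 K from KBr's shift reading. Experiences vary, so check yours.

At each setting, measure the drift-corrected bromine shift too: T = T_ref − (δ − δ_ref)/0.025, using a known slow-spinning reference. Then read your water peak against DSS, avoiding additive hydroxyls: T ≈ 96.9(7.83 − δ), in kelvin and ppm. Use water's scale if another span agrees within 1–2 K. Otherwise, report slopes on each scale.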